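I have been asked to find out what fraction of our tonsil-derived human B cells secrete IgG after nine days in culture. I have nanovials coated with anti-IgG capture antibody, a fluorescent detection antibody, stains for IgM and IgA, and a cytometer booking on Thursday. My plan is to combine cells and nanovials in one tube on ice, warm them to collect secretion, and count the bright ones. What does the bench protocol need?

My count only means something if a nanovial's IgG came from its own passenger. I would have trusted the ice to ensure that, but it doesn't. When cultured human B cells are loaded together in the cold, even nanovials carrying IgM-positive cells pick up IgG signal. The likely culprit is IgG from other cells in the shared liquid. The coating can't tell whose IgG it is binding, and an ordinary rinse afterward won't pull it off.

So I need one more reagent, a soluble anti-IgG, separate from both the coating and the detection stain. It has to be with the cells before they touch a nanovial. This will be my order of work.

1. I will suspend 244,000 cells in 50 µL and add 5 µL of soluble anti-IgG to reach 25 µg/mL. That figure applies to this small suspension, before anything else dilutes it.
2. I won't wash. I will mix the cells on ice with about 340,000 nanovials, or roughly 1.4 per cell.
3. I will add 1 mL of biotin-free medium and leave the tube untouched on ice for an hour.
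4. I will catch the nanovials on a strainer and rinse twice with 1 mL of wash buffer. Loose cells and blocker must both go now, because blocker left in the warm step could compete for the IgG I want.
5. I will recover the nanovials into warm medium without blocker and rotate them at 37 °C for 30 minutes. That is enough to tell secretors apart, and going longer appears to narrow the dynamic range for these cells.
6. I will stain on ice for captured IgG, IgM and IgA.

This lowers the background without erasing it, so I shouldn't count every glimmer. On Thursday I will draw the IgG gate against the IgM- or IgA-positive cells in that same tube.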